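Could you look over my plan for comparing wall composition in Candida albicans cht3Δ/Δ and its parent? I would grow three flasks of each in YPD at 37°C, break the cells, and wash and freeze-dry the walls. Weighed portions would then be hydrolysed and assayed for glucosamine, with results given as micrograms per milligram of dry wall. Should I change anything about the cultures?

Keep your YPD cultures. This mutant does cluster in broth, which matters when colonies or cytometer events stand in for cells, because each cluster counts once. Your denominator is dry wall weight, and a milligram is a milligram whether or not the cells were attached. You therefore need neither Winge plates nor a correction for cells per particle. Harvest both strains at the same growth stage, break and wash them thoroughly, and dry the walls to constant weight. Then hydrolyse them alongside standards and report glucosamine per milligram as planned.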